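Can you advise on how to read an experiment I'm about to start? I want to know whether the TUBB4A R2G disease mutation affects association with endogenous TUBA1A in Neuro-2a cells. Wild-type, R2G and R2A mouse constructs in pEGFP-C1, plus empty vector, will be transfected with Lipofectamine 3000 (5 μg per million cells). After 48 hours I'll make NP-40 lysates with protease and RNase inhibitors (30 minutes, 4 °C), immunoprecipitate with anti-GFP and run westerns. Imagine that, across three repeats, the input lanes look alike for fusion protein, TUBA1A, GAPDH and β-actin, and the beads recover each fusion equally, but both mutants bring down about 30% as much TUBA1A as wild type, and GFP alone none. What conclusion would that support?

It would support the conclusion that R2G reduces the association of TUBB4A with endogenous TUBA1A in Neuro-2a cells, to roughly 30% of wild type in this assay.

A weaker band could in principle mean that the mutants accumulate poorly or lower the amount of TUBA1A available. To explain your result, though, that would take something like a threefold difference, and your inputs match for both proteins and both loading controls. The beads also recover equal amounts of each fusion, so there really is less TUBA1A per molecule of bait. The clean GFP lane shows that the tag and beads aren't bringing it down themselves.

Because alanine has the same effect as glycine, the defect most likely comes from losing arginine 2, with no special requirement for glycine. Cold lysis disassembles most microtubules, so the natural interpretation is that less of the mutant ends up in stable α/β heterodimers. Report TUBA1A normalised to recovered fusion for each repeat, and describe the finding as impaired association with the loss being partial.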